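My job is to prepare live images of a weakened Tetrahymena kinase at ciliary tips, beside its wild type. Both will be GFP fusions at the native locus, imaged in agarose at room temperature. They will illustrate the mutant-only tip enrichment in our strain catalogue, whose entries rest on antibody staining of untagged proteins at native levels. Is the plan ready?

One tag plus a mutation makes me hesitate, since an attachment can be innocent in one pairing and disruptive in another. FLAG lets one enzyme cyclize a peptide yet blocks another, possibly through charge. GFP can give an overproduced kinase mutant a spurious tip pool, probably by self-association.

To fool me, the tag would have to be the source of the enrichment. But the catalogue's pattern belongs to a protein with no tag, at its normal abundance. That's already the evidence I'd use to settle any doubt.

I'll proceed with the GFP pair, use identical exposures and display scales, and show representative cilia with base-to-tip intensity profiles.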